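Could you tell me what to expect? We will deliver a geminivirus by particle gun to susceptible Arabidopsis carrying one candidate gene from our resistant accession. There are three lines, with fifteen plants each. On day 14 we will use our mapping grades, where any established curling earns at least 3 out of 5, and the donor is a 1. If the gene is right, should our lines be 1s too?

You can forget the common worry that the gene merely blocks Agrobacterium, because your delivery uses no bacteria. I would look at your grades, which make one number answer for several symptoms. Pooling things that respond unequally shrinks the apparent effect. Cell biologists meet this when stressed dividing cells slip into a protective rest but are still counted as dividing, so that resting seems to help very little. In your case, curling could hold a well-protected plant at 3 and persuade you that you had cloned the wrong gene.

So don't count on 1s. In this system, one gene can give green plants with a tenth of the viral DNA or less that still curl almost like controls. Yours may split the symptoms differently. Record chlorosis and curling separately, adding days 10 and 28, since early protection can fade. Compare each with susceptible controls and with qPCR from young tissue. The result to look for is reproducibly less virus and at least one milder symptom across your lines.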